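Can something matter if switching it off changes almost nothing? Arteries engineered to contract under blue light rely on their native calcium channels when the light is dim. Under bright light they contract almost fully with those channels blocked, probably because calcium enters through the added light-sensitive protein.

Worms can likewise learn about an odour with one neuron type silenced, though silencing a wider group that includes it nearly abolishes learning. Its companions probably compensate. In both cases, an apparent backup hides a working part.

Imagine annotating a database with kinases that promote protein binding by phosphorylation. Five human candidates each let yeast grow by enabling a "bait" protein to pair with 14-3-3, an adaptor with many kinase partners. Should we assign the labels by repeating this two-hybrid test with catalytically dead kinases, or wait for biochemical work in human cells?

The quick test disables one mechanism and records only success, which a backup could supply. Growth stands in for contraction or learning, and the backup is probably the kinase physically joining the pair. A real phosphorylating enzyme could be filed as a mere connector.

So wait, and mark kinases whose dead forms allow growth as undetermined. In human cells, give the bait active kinase, a similar amount of dead kinase, or empty vector. Measure its phosphorylation and its binding to 14-3-3, each corrected for bait quantity. List as candidates those whose active form lifts both above both controls, whatever the yeast did.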